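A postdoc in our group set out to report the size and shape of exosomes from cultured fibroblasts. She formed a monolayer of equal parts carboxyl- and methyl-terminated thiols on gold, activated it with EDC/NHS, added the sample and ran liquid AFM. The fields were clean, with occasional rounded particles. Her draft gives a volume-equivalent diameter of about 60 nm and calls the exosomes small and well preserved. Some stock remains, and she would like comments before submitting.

Such numbers arise after the surface has selected and reshaped the particles. Hydrophobic contact and direct amide anchoring probably pull membranes flat on this monolayer, and large vesicles may rupture or go uncaptured. Diameters can come out about half as large as they should, while fragments and small survivors still look round. Her volume calculation cannot replace what is missing.

The essential revision is to repeat the measurement on poly-L-lysine/glutaraldehyde mica. Despite the polycation, it tends to capture more exosomes and leave them taller.

1. Cleave mica and cover it with 100–200 µL of 0.01% (w/v) poly-L-lysine for 30 minutes. Rinse thoroughly with PBS at pH 7.2.
2. Add 100–200 µL of 0.2% glutaraldehyde in water for 30 minutes, and rinse again.
3. Deposit about 15 µL of exosomes in amine-free buffer for 30 minutes, and rinse once more.
4. Keep the sample under PBS and image within a day in tapping mode, with a cantilever near 0.1 N/m.
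5. Measure height H and width at half height W for about 100 particles.
6. Remove tip broadening with D = W cos θ − 2r(1 − sin θ), where r is tip radius and θ is tip half-angle. This approximation suits rounded particles much taller than r.
7. Estimate suspension diameter as (D²H)^(1/3), and plot H/D against it. A negative slope shows larger exosomes flattening more.
8. Compare with electron microscopy or light scattering of the same stock, remembering that scattering favors large particles. Sparse fields lacking large exosomes suggest rupture or selective capture. Normal heights with excessive widths suggest aggregation. If these checks fail, try another surface and keep the better match.

The evidence is thin and does not separate substrate, wettability and linker effects, so fully carboxylated or PEG-coated gold may behave differently. Even on mica, she should expect H/D near 0.6–0.7 and label the shapes as immobilized.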